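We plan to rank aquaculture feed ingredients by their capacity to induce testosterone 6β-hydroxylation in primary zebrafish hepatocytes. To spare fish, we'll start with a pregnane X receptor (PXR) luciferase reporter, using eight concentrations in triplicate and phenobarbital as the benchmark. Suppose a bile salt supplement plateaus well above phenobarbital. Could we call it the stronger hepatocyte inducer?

You would be measuring a ceiling in one cell and claiming it for another. Ceilings can shift between cells, partly because cells differ in how much of an added compound they leave intact. Liver cells routinely process bile salts, so your supplement could look far more active in the reporter than it would in hepatocytes, and be flagged unfairly.

For zebrafish hepatocytes, the reporter predicts approximate active concentrations but can misorder maximal induction. The bile salt cyprinol sulfate is a good agonist and a poor inducer. Androstanol beats phenobarbital in the reporter, yet reaches only about half its enzyme activity, even though fish have no constitutive androstane receptor. Metabolism is a suspected cause only.

Call your supplement a PXR agonist for now. To rank it, expose hepatocytes for 48 hours across its reporter-active range, beside phenobarbital up to 3 mM, check viability, and compare the fitted maxima.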